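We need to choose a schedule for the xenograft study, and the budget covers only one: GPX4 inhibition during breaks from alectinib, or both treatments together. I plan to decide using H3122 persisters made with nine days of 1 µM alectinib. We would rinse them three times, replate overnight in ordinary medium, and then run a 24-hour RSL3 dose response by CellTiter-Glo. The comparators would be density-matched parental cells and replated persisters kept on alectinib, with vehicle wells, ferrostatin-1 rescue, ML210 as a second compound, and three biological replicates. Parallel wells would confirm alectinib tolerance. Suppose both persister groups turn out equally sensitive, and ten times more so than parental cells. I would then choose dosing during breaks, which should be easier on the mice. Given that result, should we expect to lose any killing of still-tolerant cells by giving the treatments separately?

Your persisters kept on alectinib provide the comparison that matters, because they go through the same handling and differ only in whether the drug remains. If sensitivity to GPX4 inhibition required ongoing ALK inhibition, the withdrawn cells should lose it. But that follows only if ALK actually switches back on, and what shows that it has? Alectinib is lipophilic and binds protein heavily, so cells exposed to 1 µM for nine days might retain enough to keep ALK inhibited through three rinses and one night. Both persister groups would then be receiving the combination in effect, and their curves would match whether or not killing needs ALK inhibition. The tolerance wells cannot resolve this, since cells that are still inhibited would also respond little to added alectinib.

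So the result would not tell you whether separate dosing loses killing, and I would not choose breaks on it yet. First blot phosphorylated and total ALK over a washout time course spanning your intended break, beside untreated parental cells and persisters kept on drug. At the earliest time that phosphorylation recovers, repeat RSL3 with and without alectinib and recheck tolerance. Choose breaks if cells with active ALK remain tolerant and equally sensitive. If tolerance has already faded, the question stays open.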